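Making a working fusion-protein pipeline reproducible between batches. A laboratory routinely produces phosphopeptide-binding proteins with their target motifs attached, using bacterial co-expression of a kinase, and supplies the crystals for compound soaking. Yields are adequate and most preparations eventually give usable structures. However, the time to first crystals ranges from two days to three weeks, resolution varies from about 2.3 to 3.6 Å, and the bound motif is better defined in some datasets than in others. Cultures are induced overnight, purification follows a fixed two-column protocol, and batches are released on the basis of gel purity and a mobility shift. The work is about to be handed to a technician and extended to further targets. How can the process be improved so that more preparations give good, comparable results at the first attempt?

The most useful change is to release batches on intact mass. Variable phosphorylation is the likeliest source of inconsistency, and a mobility shift cannot reliably reveal extra phosphates or slight clipping of the motif. Run retained good and poor batches first to test this and set limits. A sensible starting specification is at least 90% correctly phosphorylated, full-length protein and one symmetrical size exclusion peak.

Standardise expression with fresh transformants, both antibiotics, and fixed induction density, temperature and duration, for example OD600 0.6, 18 °C and 16 hours. Add a shallow anion exchange gradient to separate phosphoforms. Treat underphosphorylated batches with kinase and MgATP, then repurify. If extra sites dominate, shorten induction or mutate them. Freeze single-use aliquots at a fixed concentration.

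Next, make microseeding routine, since erratic nucleation probably explains much of the waiting. Keep frozen seed stock, titrate it in tenfold dilutions against a small precipitant grid, and include a reference batch on every plate. Fix crystal age, DMSO concentration, soak time and cryoprotection, and collect an unsoaked control per batch.

Have the technician trial the written protocol alongside an experienced colleague, logging mass, days to crystals and resolution. For new targets, test two or three linker lengths and confirm the phosphorylation site once by MS/MS. Keep serine and threonine out of the linkers, because the kinase may phosphorylate them too. In 14-3-3 fusions made with PKA, such a site may even bind backwards in place of the motif, so check each construct once by tracing and counting residues from the folded domain to the bound phosphate. If a motif never phosphorylates cleanly, use synthetic phosphopeptide with the unfused protein.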